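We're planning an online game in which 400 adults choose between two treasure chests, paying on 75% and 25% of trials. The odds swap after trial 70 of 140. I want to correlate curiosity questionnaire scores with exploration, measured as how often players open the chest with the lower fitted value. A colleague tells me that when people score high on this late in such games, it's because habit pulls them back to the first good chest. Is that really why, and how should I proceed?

That explanation is possible, but it has not been shown in people. Real exploration, noisier choices and slower relearning could also raise the score. Once fitted values cross, every return to the old chest counts, whatever prompted it.

Relate curiosity to the score separately on the plateau before the swap and late afterwards. Similar slopes favour general randomness. A slope only afterwards, with runs on the old chest, leaves habit or slow relearning open.

Next, try adding a choice trace, although neither it nor that comparison has been validated. Update the chosen chest's value by Q ← Q + α(r − Q), where r is reward. Update both traces from zero by H ← H + η(c − H), with c = 1 if chosen and 0 otherwise. Fit P(old) = logistic(βΔQ + κΔH), using old-minus-new differences and estimating η. Compare models linking curiosity to κ, β or α.

Run simulated players differing only in habit, randomness or learning rate through everything. Unless you can tell them apart, report curiosity's correlation with a "lower-value choice rate" and give the competing explanations.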